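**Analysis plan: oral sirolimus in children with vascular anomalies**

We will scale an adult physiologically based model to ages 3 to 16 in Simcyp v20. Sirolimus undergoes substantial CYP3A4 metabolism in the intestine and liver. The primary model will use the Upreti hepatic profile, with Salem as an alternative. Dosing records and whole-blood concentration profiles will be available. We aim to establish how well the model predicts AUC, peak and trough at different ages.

**Rationale.** Intestinal ontogeny will be specified as a separate factor. By default, Upreti is paired with a constant adult gut level and Salem with a maturing gut curve, so comparing the defaults would confound liver and intestine.

For oral tacrolimus in children with kidney transplants, default Upreti overestimates AUC about twofold. Applying Upreti to both organs removes most of this bias, although peaks remain high and troughs become somewhat low. Results differ between laboratories, and the benefit is not established for sirolimus, so we will assess it against our own observations.

**Gut comparison.** With the Upreti liver curve and all other inputs fixed, we will simulate a flat gut. We will then copy the hepatic CYP3A4 ontogeny parameters into the gut and repeat the simulation. For each run, predicted-to-observed ratios for AUC, peak and trough will be plotted against age. Troughs will be reported separately because they guide dosing.

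**Liver comparison.** We will adopt the gut curve that agrees better with the observations and enter that same curve in both the Upreti and Salem liver models.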